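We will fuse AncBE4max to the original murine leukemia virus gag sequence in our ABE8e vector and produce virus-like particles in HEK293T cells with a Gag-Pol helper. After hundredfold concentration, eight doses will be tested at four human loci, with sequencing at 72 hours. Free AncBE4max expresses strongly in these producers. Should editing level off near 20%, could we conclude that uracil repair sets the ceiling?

The inference treats the amount of vehicle added as the amount of enzyme delivered. When vehicles can assemble without their load, underfilled ones may saturate uptake, and the curve flattens while enzyme is still scarce. Scarcity is plausible whenever the load is translated together with a partner whose sequence was never tuned for expression.

Here the helper makes particles with or without editor, and every editor molecule begins as a Gag fusion. A plateau could therefore understate AncBE4max and launch a repair project to solve a delivery problem.

Native Gag codons can restrict this fusion, and neither the free editor nor ABE8e rules that out. Please add a version whose Gag is human-optimized but encodes the same protein, leaving the helper alone. Expect roughly twice the cargo. Produce both in parallel, measure editor relative to p30 capsid by ELISA, run both dose curves, and compare each locus at a matched dose. If cargo and editing climb together, supply was limiting. If cargo climbs alone, examine uracil repair, along with guide loading, cargo release and deaminase activity.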